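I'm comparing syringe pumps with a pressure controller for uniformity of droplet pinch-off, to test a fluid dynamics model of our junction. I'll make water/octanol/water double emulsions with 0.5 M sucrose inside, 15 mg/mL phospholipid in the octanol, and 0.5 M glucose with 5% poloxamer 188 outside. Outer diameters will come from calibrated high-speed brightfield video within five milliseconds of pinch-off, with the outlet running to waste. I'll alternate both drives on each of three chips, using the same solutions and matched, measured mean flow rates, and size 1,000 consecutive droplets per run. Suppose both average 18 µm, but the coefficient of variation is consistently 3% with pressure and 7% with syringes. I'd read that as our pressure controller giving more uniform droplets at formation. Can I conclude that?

Your spreads are about 0.54 and 1.26 µm, so something other than the drive would have to add roughly 1.1 µm of independent scatter, and only in the syringe runs. Let's see what could.

The sugars set the osmotic balance, and the poloxamer adds some osmotic pressure of its own. But even a 0.1 osmolar mismatch with a generous permeability of 100 µm per second moves the radius only about a nanometre in five milliseconds. Octanol dissolves slightly in water, and the lipid and poloxamer can encourage it to gather into a pocket and eventually separate. Appreciable dissolution and separation should come well after your measurement, though. These ingredients also affect viscosity and interfacial tension, but the same solutions at the same measured flows give both drives the same baseline conditions.

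The sugars and octanol refract light too, which can shift the apparent edge, and a fresh droplet may still be slightly deformed. With equal mean sizes and flows, those effects and motion blur should be shared. Shared measurement noise could inflate your 3%, but that would make the true contrast larger. Shape relaxation at this size should also take well under a millisecond or so.

What about the hardware? Octanol can swell some chip materials, and wetting can drift, but a consistent difference while alternating drives on three chips rules out ageing or one odd junction. A syringe also acts as an elastic reservoir with a sliding seal, so friction or compliance could contribute alongside motor pulsation. Those are part of the syringe drive you're comparing, and your claim doesn't depend on which is responsible. Downstream coalescence and selective survival can't bias droplets already sized at the junction.

A thousand consecutive droplets may cover only a short time, and neighbours aren't independent, so your evidence rests on the repetition across runs and chips. You have that. Slow drift over hours would be a separate question from the uniformity of pinch-off within a run.

So yes, with those results you can conclude that your pressure controller gives more uniform outer diameters at formation than your syringe pumps, for this junction and these flows. Run the comparison as planned.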